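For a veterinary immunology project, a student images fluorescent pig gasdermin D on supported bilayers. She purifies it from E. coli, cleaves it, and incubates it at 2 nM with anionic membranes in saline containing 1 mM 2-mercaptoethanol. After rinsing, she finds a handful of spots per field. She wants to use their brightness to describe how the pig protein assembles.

**Which molecules become spots?** Only those that stay bound through rinsing do, so brightness alone misses lost protein.

**What should she do before sizing them?** She should omit mercaptoethanol, including stock carryover, and compare spots per area with and without it. Millimolar reductant can suppress binding of nanomolar mouse gasdermin D. Results vary between labs, and pig protein needs its own check.

**Don't the cysteines need protection?** They may already be S-acylated, even from bacteria. She should first block free thiols, then test for hydroxylamine-dependent thiol capture.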